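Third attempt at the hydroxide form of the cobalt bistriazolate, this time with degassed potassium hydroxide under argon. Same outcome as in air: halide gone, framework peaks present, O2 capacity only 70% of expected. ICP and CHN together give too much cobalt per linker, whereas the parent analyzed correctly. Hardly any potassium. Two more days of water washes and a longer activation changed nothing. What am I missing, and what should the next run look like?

Most likely the KOH is stripping linker from part of the framework and leaving cobalt hydroxide or oxyhydroxide behind. That phase can be nearly invisible by PXRD, won't wash out, and adds mass with little O2 uptake. Argon cannot prevent this hydrolysis, and your controls argue against trapped salt or incomplete activation.

The quickest test is to look for linker in the spent base by UV-vis, or by NMR after concentrating it. Also recalculate the O2 uptake per mole of linker. If that comes out near the expected value, the surviving framework is fine and simply diluted. If it is still low, the deposit may also be blocking pores, which an N2 isotherm should show.

For the next run, assuming this is Co2Cl2(bbta), I would switch to aqueous ammonia, which keeps hydroxide at a few millimolar and replenishes it as it is consumed. It may not work cleanly in every lab, and ammonia can extract cobalt, so check a small portion first:

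1. Soak fresh, desolvated parent in 1 M ammonia, 1 mL per mg, for 24 hours at room temperature. Swirl gently, since stir bars grind the crystals.
2. Filter and repeat twice with fresh solution.
3. Soak in water for three days, changing it daily and continuing if still basic.
4. Rinse with methanol, activate at 160 °C under vacuum for 12 hours, and store under nitrogen.
5. Confirm chloride loss and the cobalt to linker ratio before running an isotherm.

If ammonia fails, screen 20 to 30 mg portions at one tenth and one hundredth of your KOH concentration, slowly adding about 1.2 equivalents per halide under argon. Follow halide and linker in the liquid at 15 minutes, 1 hour and 4 hours, and wash promptly when halide release levels off. If exchange stalls, use a short, fresh treatment.

If halide and linker always come off together, try cooling in ice or using dilute tetrabutylammonium hydroxide in methanol, checking for methoxide incorporation afterward. Larger parent crystals may also help if the attack is at the surface. A little residual halide may cost less capacity than forcing complete exchange.

I wouldn't try to rescue the existing batches with acid, because it would also attack the hydroxide sites you want.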